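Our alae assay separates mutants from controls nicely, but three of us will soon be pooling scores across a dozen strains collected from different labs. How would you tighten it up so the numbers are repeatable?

I would concentrate on staging by anatomy, agreeing on what counts as alae, and scoring blind. Write a one-page protocol with example photographs of absent, partial and complete alae, plus an unscorable category so that a bad mount never becomes a negative. Score one side per animal, from head to tail. Use early to mid L4 for precocious alae and young adults for missing or gapped alae, judging by vulva and gonad because the strains will grow at different rates. Rely on the gonad where the vulva is abnormal.

Before collecting data, have all three of you independently score the same 30 to 50 coded animals or image stacks, including borderline ones. Discuss disagreements and repeat on a fresh set until you agree on about 90%. Keep those images for checking drift later.

Confirm each strain's genotype, freeze it on arrival, and grow everything at 20°C on the same food for three generations without starvation, unless an allele needs another temperature. Avoid animals that have passed through dauer, which suppresses several heterochronic phenotypes. Backgrounds differ between labs, so request each parental strain. Where a conclusion rests on a modest difference, outcross four to six times to your N2 or test a second allele.

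List any reporters too, since integrated multicopy scm::gfp or mlt-10::gfp can strongly suppress precocious alae in lin-42 nulls. Other reporters and mutants may be unaffected, so compare marked and unmarked versions side by side before pooling them. If they differ, score alae in the unmarked one.

Aim for about 30 animals per strain on each of three independent days, with each person scoring a share of every strain. Otherwise, scorer differences will look like strain differences. Include N2 and a reference mutant in every session, ideally one with intermediate penetrance, since it reveals drift best. Keep pads, anesthetic and the 100x DIC setup constant, and start only once adult N2 alae look crisp.

Record one row per animal, with strain, plate, date, stage and scorer. Plot results by day and scorer before pooling, and report the replicate percentages, since worms from one plate are not independent. If one person runs consistently high, review images together and rescore the affected set.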